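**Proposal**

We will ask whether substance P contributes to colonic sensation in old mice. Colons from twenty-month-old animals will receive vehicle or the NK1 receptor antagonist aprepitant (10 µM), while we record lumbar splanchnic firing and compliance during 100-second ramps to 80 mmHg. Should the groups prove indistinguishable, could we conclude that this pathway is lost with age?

**Review**

Most readers will worry that the drug could change how the wall stretches, but your compliance measurements would show that.

My concern is that loss of a function would be inferred from one test that may not require it. Contributions that emerge under strain are easily scored as absent. A DNA repair mutant can appear normal in a purified system until modestly higher salt exposes it, possibly by loosening already weak protein contacts. Your short ramp is the equivalent of the lenient buffer, and you could blame age for a negative produced by the protocol.

Even in ordinary adult mice, these ramps have no detectable substance P component, probably because they are too brief. Please use two 40 mmHg reference ramps at 1 mL/h, followed by treatment and one ramp to 120 mmHg over about ten minutes, normalised to the second reference. Add young adults, in which aprepitant should remove roughly a third of the response. Claim a decline only if it works in them and does significantly less in the old.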